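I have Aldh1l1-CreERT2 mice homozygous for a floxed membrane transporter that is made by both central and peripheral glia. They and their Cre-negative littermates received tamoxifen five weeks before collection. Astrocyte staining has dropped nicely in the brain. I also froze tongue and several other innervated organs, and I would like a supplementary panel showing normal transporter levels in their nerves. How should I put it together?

Plan the panel as a test of peripheral deletion, and expect weaker staining in Cre-positive tongue nerves. Despite the line's reputation as an astrocyte driver, Aldh1l1 is detected in tongue Schwann cells, and the driver can lower a floxed protein in those nerves. The evidence covers one protein, with marker overlap in tumor-bearing tissue, so examine each organ separately.

1. Co-stain for Aldh1l1 and S100. If you have induced Cre reporter mice, also count reporter-positive cells among SOX10-positive nerve cells, since endogenous Aldh1l1 does not prove transgene activity.
2. Trace bundles with an independent marker. Selecting them by transporter signal would discard the most depleted ones.
3. Measure background-subtracted transporter intensity in the glial area, and compare genotypes using one mean per mouse.
4. Wherever staining looks normal, test the nerve for recombination before calling it spared, because old protein can linger.

Label the panel according to what you find. If nerves are affected, attributing a phenotype to astrocytes will take a second driver or a local manipulation.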